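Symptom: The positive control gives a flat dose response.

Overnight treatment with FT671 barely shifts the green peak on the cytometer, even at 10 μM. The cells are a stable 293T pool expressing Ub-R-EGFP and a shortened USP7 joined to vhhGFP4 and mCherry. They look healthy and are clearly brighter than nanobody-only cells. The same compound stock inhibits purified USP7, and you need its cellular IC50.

Likely cause: The nanobody binds too tightly. Even fully inhibited USP7 can keep the reporter stable when held against it, and the nanobody alone does not reveal the size of this effect.

Check: Express the same fusion with catalytically dead USP7. Nearly equal brightness confirms the problem and means that background subtraction would leave almost nothing.

Remedy: Introduce R35Q into vhhGFP4. The looser tether still recruits the enzyme, but rescue now requires catalysis. Verify that the active fusion stays bright and the dead one dims, then remake the pool and titrate again.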